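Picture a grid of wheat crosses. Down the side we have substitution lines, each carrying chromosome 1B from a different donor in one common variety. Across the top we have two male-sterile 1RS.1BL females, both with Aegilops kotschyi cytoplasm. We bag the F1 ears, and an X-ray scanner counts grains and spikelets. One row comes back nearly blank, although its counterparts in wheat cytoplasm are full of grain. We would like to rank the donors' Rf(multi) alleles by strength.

Most of you would average each row and put that donor last. But the scanner and the grid still give you only F1 fertility, and a perfectly good restorer can leave an F1 almost barren. Backcross once, and the very same single copy can give normal seed set. What about those full ears in wheat cytoplasm? They tell you that the cytoplasm matters, but they cannot convict 1BS.

So leave that row unranked. Take its F1 plants as mothers and pollinate each with the matching 1RS.1BL maintainer. Genotype the seedlings and keep the half or so that inherited the donor's 1BS. Bag and scan their ears along with those of the sterile females, wheat-cytoplasm controls and plants with one dose of a known restorer. If they match that last group, at around two grains per spikelet, the allele works.

I would expect that, though the evidence is slim and nobody knows the cause. If they stay barren, continue backcrossing in both tester backgrounds before you call the allele nonrestoring.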